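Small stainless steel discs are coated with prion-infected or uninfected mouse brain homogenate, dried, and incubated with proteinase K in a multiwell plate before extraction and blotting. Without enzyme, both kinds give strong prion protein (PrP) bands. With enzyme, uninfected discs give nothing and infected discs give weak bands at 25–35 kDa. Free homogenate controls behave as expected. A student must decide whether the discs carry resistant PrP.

1. What would most people look for first? They would seek a 6–8 kDa downshift and call these discs negative. However, PrP dried and digested on steel can survive at its original size.

2. Which comparison settles the question? Signal persists on infected discs but disappears from matched uninfected discs. Digestion therefore worked, steel alone did not protect normal PrP, and the surviving protein counts as resistant.

3. Must every carrier give this pattern? No, the evidence is narrow and comes from beads. Run both controls in each new system, and accept survival at either position.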